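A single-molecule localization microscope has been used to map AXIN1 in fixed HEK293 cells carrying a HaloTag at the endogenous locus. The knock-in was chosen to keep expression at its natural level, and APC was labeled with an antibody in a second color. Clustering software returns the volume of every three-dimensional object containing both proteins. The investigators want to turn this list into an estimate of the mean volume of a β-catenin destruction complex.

Double-positive clusters in HEK293 cells can come from two populations: candidate native complexes, and aggregates made by the resident adenoviral protein E1B-55k. This protein gathers endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear body, so a knock-in gives no protection.

For n candidates of mean volume v and m aggregates of mean volume V,

pooled mean = (nv + mV)/(n + m).

An object ten times wider has a thousand times the volume, so one aggregate can dominate. Recovering v requires an independent label, because both populations contain AXIN1 and APC, and neither size nor position establishes identity.

Therefore, co-stain E1B-55k, segment it in three dimensions, and fill its shell to include the core. Add a margin reflecting resolution and registration error. Report overlapping clusters separately, recluster the remaining localizations, and calculate

v = total remaining cluster volume / remaining cluster count.

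Laboratories see these bodies to differing degrees, so measure m yourself. Finally, since subtraction cannot release trapped protein, confirm the estimate after E1B-55k knockdown and in cells that never expressed it.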